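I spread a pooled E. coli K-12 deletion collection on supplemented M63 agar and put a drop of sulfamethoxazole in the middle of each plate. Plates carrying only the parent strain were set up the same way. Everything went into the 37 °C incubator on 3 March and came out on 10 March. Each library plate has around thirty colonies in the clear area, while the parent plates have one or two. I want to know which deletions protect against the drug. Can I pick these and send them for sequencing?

Your dates show that these sulfonamide plates have had seven days, so yes, go ahead and pick.

The usual worry with this drug class is reading the plates at 48 hours. The lawn looks complete by then, but resistant cells inside the zone can remain partly inhibited and need about a week to form visible colonies. You have already allowed that time. Your parent plates waited equally long and stayed nearly bare, so spontaneous mutation or fading inhibition is unlikely to explain most of your colonies.

Pick well-separated colonies, up to about 48 per plate, and identify the deletion in each. Call a gene only if at least two separate colonies carry it. Then mix each candidate 1:500 with the parent, repeat the assay with the same seven-day incubation, and test four colonies from inside the zone. Finding the mutant in three or four is strong confirmation.

Your list may still miss very small effects, and a deletion collection cannot cover essential genes, but there is no reason to delay sequencing.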